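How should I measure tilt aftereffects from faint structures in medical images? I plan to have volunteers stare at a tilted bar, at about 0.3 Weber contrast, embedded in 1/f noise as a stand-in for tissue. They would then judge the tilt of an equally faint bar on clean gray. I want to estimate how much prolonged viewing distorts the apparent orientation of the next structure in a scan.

Put the test bar on 1/f noise too. At around 0.3 contrast, switching between noise and gray clearly weakens the human tilt aftereffect, although very little is lost near 1.0. The loss comes from the mismatch and is not a matter of reduced salience, so your clean display would understate the distortion.

Run noise and gray tests in counterbalanced blocks for each volunteer. On each background, subtract its own unadapted subjective vertical from the adapted one. Report both, and use the noise-to-noise shift as your estimate for scan viewing.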